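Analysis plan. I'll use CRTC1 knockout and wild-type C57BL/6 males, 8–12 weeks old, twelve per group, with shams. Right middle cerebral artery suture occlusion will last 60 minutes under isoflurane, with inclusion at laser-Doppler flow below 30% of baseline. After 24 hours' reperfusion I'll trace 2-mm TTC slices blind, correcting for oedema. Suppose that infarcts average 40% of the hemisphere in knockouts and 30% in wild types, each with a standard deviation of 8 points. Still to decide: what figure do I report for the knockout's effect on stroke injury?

If my figure proved misleading despite clean shams and acceptable Doppler readings, I would suspect unequal ischaemia. The probe samples one cortical patch relative to its own baseline, so it could miss differences in collateral supply or blood pressure. CRTC1 knockouts also tend towards obesity, which might alter suture fit or anaesthetic response.

How likely is that to explain a third more infarction? These mice are young and share a background, extra fat need not widen their arteries, and every included animal must show a substantial flow drop. I would need a consistent difference in residual perfusion, and nothing here suggests one. Comparing weights and actual Doppler values would be a useful check. Any systemic contribution would also remain an effect of the knockout, although it would limit claims about a neuronal mechanism.

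I would report an increase in oedema-corrected infarct volume of 10 percentage points of the hemisphere at 24 hours, from 30% to 40%. With twelve per group, the standard error is about 3.3 points, giving a 95% confidence interval of roughly 3 to 17 points (p ≈ 0.006). That corresponds to infarcts about 33% larger, and I would list deaths and exclusions by genotype alongside it.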